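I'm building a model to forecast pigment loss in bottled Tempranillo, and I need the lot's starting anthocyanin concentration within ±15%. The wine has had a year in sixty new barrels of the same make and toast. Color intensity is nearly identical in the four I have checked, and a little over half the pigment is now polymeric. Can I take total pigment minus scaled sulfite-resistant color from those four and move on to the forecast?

With over half the pigment polymerized, your subtraction leaves a small, sensitive remainder. Its coefficient of variation (CV) across matched barrels can be 30–50%, about tenfold that of color, and your forecast inherits the sampling error.

First, assay separate barrels both your way and by HPLC or the pH-differential method. Limited evidence puts those at 3–10% in other wines, for unexplained reasons. Then solve n = (t × CV/15)² with each measured CV, taking t at 95% confidence and n − 1 degrees of freedom. You need about 26 barrels at 37%, but only five at 10%.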